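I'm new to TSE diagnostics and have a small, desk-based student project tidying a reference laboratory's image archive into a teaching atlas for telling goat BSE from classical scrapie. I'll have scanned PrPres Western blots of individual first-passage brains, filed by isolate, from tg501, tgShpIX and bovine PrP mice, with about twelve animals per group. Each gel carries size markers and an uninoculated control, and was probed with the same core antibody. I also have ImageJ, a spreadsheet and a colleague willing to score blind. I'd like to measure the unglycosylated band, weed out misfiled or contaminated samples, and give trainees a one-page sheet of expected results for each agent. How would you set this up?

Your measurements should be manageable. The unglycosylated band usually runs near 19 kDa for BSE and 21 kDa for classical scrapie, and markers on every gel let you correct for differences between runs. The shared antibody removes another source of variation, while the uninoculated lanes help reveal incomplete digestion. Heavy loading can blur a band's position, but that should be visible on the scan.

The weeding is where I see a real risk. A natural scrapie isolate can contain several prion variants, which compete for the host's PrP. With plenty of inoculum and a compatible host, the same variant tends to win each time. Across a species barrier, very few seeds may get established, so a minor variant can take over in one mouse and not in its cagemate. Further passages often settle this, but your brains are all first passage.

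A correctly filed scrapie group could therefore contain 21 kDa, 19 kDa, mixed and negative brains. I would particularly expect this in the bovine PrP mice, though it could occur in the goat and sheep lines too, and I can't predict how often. The reverse error deserves the same attention, so could a true BSE brain ever run high? The argument about scrapie mixtures cannot answer that. It took experimental work to show that it can. A minority of tgShpIX mice given goat BSE may show 21 kDa, while tg501 mice given the same material show only 19 kDa. The evidence is thin, so no proportion should become a pass mark. Comparing individual brains from each BSE isolate across lines would show whether your archive contains examples.

Measure every lane in ImageJ, have it scored blind, and keep unexpected bands unless independent records demonstrate an error. Present counts of each pattern by agent and mouse line. The sheet should say that a few high bands neither rule out BSE nor prove contamination, and that a low band does not prove BSE. Trainees should read all three lines together, including glycosylation in bovine PrP mice, where BSE is mainly diglycosylated and low-band scrapie much less so.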